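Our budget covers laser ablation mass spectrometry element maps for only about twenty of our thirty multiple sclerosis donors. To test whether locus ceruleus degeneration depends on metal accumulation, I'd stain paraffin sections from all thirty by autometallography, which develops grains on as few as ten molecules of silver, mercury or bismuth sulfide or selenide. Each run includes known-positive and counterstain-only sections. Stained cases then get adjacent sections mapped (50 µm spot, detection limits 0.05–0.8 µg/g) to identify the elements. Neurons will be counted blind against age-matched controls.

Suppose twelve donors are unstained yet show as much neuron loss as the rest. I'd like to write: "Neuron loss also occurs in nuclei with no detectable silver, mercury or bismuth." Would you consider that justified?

The sentence rests on what an unstained section can exclude. Known-positive sections should reveal a failed run, and blind counts against age-matched controls address observer bias and normal ageing. Sensitivity also looks ample, since ten molecules can seed a grain.

That sensitivity, however, applies to particular chemical forms. Autometallography depends on sulfide or selenide clusters catalysing silver deposition. Metal held in other forms, such as methylmercury bound to protein thiols, need not produce grains, and a positive control containing reactive clusters would not expose that gap. Some metal probably converts to stainable deposits over time, but nothing here establishes that it has in every donor.

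Could the maps find something so sensitive a stain misses? They could, because ablation measures elements largely regardless of chemical form. An unstained nucleus might therefore contain mercury above your own instrument's detection limit. Yet the plan maps only the eighteen stained donors, leaving the twelve on whom the claim depends without any elemental measurement. Mapping those twelve would fit within the existing budget.

Even negative maps would describe only the tissue as it now stands. Paraffin processing can extract metal, and neurons that accumulated it may have died and been cleared, so absence would not exclude an earlier role in degeneration.

I would not accept the sentence on staining alone, which supports only "no autometallographically detectable deposits." Spend the twenty maps on all twelve unstained donors and eight stained ones for comparison. For donors with neuron loss who prove negative by both methods, you can then write, "Neuron loss also occurs in nuclei with no silver, mercury or bismuth detectable in paraffin sections," giving the detection limit for each element.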